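Seeing a vaccine protein's high melting temperature, you might assume it will last. You could be quite wrong. In one immune-boosting additive, carbomer-lecithin, an HIV vaccine protein can become unrecognisable to antibodies within days at body temperature. Nobody knows why.

You might equally trust mouse blood on ice. Yet in two hours most of its plasma arginine can vanish, probably because an enzyme keeps turning it into ornithine. Both materials look safely parked, and both are changing.

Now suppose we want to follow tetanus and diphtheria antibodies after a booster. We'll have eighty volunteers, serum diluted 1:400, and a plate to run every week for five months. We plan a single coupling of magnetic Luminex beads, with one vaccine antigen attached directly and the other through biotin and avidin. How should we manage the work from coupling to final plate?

Ask yourselves what spends longest waiting, because the longer a reactive material sits, the less of its original form you can count on. Our counterpart to that tube of blood is the coated bead. Refrigerate it for weeks and its signal may wander, probably as the antigen changes, especially the biotinylated one. Our examples wouldn't tell you this, but the signal can climb as well as sink. We could hide waning immunity, or invent it.

Happily, these beads tolerate being frozen once in ordinary storage buffer. So as soon as they're blocked, divide them into one-plate portions, 60,000 of each bead type, and store them dark at −80°C. Next day, check that thawed and refrigerated beads agree. Then thaw one set each week, chart a control serum, and never refreeze leftovers.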